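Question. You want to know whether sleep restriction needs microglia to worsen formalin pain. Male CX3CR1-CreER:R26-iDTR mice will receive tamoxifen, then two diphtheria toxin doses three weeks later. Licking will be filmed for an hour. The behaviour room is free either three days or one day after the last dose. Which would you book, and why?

Model answer. A single marker decides which cells die. Markers are often shared by populations that nobody checked, whose properties then get assigned to the intended one. In chromatin work, a rule that identifies enhancer-binding proteins by their histone marks also collects some proteins from silenced promoters.

Here CX3CR1 also selects dorsal root ganglion macrophages, which the three-week wait does not protect. They can promote pain, so a day-1 session would probably overstate what microglia contribute.

I would book day 3, when ganglion macrophage numbers are known to recover while spinal microglia remain largely absent, and inject formalin that day. A reduced second phase with a spared first would not prove selectivity, so I would stain spinal cord, ganglia and paw skin from the tested mice.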